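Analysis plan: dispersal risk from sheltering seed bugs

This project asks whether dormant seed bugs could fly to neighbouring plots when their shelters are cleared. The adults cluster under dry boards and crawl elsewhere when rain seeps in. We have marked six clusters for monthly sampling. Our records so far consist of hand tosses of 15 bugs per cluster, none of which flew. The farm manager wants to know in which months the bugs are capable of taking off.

We will not interpret the toss records as flightlessness, because a dormant insect may be able to fly yet ignore being thrown. Our main measure will exploit the bugs' retreat from moisture while blocking escape on foot.

About 20 randomly chosen bugs will go on the wet top of an earthen tile, half covered by water in a plastic tray and touching no wall. The outcome is the number flying off divided by the number tested. Bugs that remain and bugs that enter the water will be tallied separately. Sampling will continue monthly until after arousal.

The approach has only qualitative support, in one darkling beetle, and may not transfer to bugs. We will therefore pilot the tile and tossing on separate dormant groups, accepting flight in either as proof of ability. The observation period will be fixed well beyond the slowest pilot takeoff. If bugs cross the water readily, we will change the stimulus. Takeoff will not be used to infer how far they can travel.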